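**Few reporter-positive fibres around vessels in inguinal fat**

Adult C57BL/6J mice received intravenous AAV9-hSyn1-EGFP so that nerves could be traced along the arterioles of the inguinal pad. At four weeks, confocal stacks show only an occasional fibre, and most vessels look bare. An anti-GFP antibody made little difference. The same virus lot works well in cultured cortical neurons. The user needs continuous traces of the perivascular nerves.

Change the promoter to EF1α. Inject 1e12 vector genomes of AAV9-EF1α-EGFP retro-orbitally and collect after four weeks. Despite its pan-neuronal reputation, hSyn1 delivered this way can skip the depot's tyrosine hydroxylase (TH) and CGRP fibres, even where synapsin is present, and antibody amplification cannot fix that. EF1α labels both populations and lights up fewer non-neuronal cells than CAG does. Get further specificity from counterstains or a Cre-dependent construct. Because reports conflict, confirm the fix on pilot pads by scoring reporter overlap with TH and CGRP separately.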